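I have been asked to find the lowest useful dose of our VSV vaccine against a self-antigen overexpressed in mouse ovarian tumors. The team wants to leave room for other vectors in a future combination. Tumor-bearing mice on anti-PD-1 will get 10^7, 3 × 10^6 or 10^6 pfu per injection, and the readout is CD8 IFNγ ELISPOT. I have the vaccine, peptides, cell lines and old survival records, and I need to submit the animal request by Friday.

The natural first move is to take every spleen a week or so after the last injection and cross off the doses that give no spots. But that timing is borrowed from antiviral T cells. A response to a self-antigen carried by VSV can still be growing between days 10 and 30, and a reduced dose can be blank at the first date yet positive at the second. I could end up rejecting exactly the doses we hope to use.

So I will choose the dose at about day 30, with a day 10 cohort purely to show direction. The survival records will tell me how early to start treatment so that controls get there. Every mouse gets its date in advance, and I will list deaths by group, because losing weak responders would make a dose look better than it is.

For both dates I need irrelevant-antigen vector at each total dose, with anti-PD-1, and a group on anti-PD-1 alone. Blockade can generate tumor reactivity, and vector without tumor antigen can dampen it, so neither control replaces the other.

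Purified CD8 cells will go onto medium, ovarian tumor cells, an unrelated line, our antigen's peptides and a VSV peptide. I will carry the early density over to the late plates and add a dilution. My number is (stimulated spots − medium spots) × 10^6 / CD8 cells plated. A dose qualifies if it beats its vector control from that date and the peptide and unrelated line confirm specificity. Anything marginal and rising earns a later harvest.

When the combination comes, I will compare its antigens at equal dose per vector and recheck negatives alone at full strength. Tumor control will need a separate test.

The basis for day 30 is thin, and our model may differ. My paired cohorts will check that, without telling me where the maximum lies.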